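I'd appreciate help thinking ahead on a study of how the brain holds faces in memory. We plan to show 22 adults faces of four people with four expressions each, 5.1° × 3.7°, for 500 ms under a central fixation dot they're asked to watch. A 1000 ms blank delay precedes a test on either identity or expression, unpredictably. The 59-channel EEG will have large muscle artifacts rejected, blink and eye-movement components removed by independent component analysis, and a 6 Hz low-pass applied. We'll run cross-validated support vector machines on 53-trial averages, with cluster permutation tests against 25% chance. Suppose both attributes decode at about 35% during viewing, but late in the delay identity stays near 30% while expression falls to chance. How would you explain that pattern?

With decoding only five points above chance, I would first consider gaze, since averaging 53 trials brings out consistent ocular signals as well as neural ones. To explain your pattern, though, eye position would have to differ reliably between identities late in the blank delay, survive correction, and no longer differ between expressions. Your faces are small and centrally fixated, so shifts should mostly be a fraction of a degree, and component removal should take out most of the resulting voltage. Expressions also alter the eyes and mouth enough to guide gaze at least as much as identities do. That makes residual artifact an unlikely explanation.

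I would conclude that both attributes are represented during perception, while identity persists more strongly in slow, sustained scalp activity. Because the test is unpredictable, selective preparation for identity is unlikely. Expression may be recoded as a verbal label or held in a form your low-passed signal misses, so good accuracy on expression tests would be compatible with chance decoding. Support the dissociation by testing the attribute-by-time interaction directly.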